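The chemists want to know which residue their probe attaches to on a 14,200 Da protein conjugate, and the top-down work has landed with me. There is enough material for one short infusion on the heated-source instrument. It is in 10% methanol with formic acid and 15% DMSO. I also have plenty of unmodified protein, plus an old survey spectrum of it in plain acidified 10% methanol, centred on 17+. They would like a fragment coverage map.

The map depends on isolating an abundant precursor, so that choice comes first. The old spectrum suggests 17+, and the thought of DMSO accumulating in shrinking droplets tempts me higher still. Both choices could waste the sample. Moderate DMSO, about 5–15%, can strip charge from even an acid-unfolded chain, and I should allow for two or three fewer here. Taking 85–90% of 17 points to 15+, for which 14,200/15 + 1.007 gives m/z 947.7.

The evidence is narrow and not consistent across labs, so I will test the prediction with the spare protein. I will make it up in precisely the conjugate's solvent, fix the source conditions, and collect the complete charge distribution. I will pick the strongest few neighbouring states and optimise fragmentation on those, since settings suited to 17+ may not suit 15+.

After flushing, I will take a brief survey of the conjugate to confirm its best precursor, using the modified mass for isolation. The remaining spray time goes to collecting fragments that bracket the attachment site.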